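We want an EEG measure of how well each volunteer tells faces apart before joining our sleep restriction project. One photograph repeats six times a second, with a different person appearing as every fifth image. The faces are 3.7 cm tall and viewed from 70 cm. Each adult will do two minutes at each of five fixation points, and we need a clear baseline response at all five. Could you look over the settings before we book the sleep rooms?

Enlarge the faces to about 8.2 cm, or 6.7° at your distance. Yours span 3°, which weakens the identity response so much that only about one adult in seven would meet your entry rule. Nor can you count on small faces making fixation irrelevant. Detection levels off near 6.7°, where roughly two thirds should pass everywhere.

If one baseline condition would do, use that size with fixation just below the nasion, the top of the nasal bridge. Evidence for that spot is thin, so pilot it against the others in rested volunteers.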